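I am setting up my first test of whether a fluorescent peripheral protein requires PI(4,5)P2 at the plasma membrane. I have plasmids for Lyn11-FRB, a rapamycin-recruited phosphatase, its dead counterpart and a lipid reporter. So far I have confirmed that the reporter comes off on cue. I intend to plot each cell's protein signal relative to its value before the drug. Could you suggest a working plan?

Begin by finding out whether Lyn11-FRB alone moves your protein off the membrane. If it does, both enzyme groups will start depleted, your plots will still begin at 100%, and the remainder may look lipid-independent despite a working reporter. The evidence is limited to one protein, so you need your own comparison.

Prepare protein-only, protein-plus-anchor, complete-system and free EGFP samples with equal total DNA, expression and timing. Keep the reporter elsewhere. Before adding drug, score L = 100 × M/(M + C), with M and C as mean membrane and cytosolic intensities, and compare the raw scores. Full release can only bring your plot down to 100 × L(EGFP)/L(baseline).

An unchanged baseline well above EGFP lets you proceed. A reduced one calls for trying less anchor or another tether, then rechecking localization and reporter release.

Follow any weak response with an anchor-free experiment. Compare protein alone against roughly 14 hours with constitutively active or inactive 5-phosphatase IV, confirming that a PI(4,5)P2 reporter leaves and a phosphatidylserine reporter stays. Loss confined to active enzyme favors dependence, although prolonged depletion can act indirectly.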